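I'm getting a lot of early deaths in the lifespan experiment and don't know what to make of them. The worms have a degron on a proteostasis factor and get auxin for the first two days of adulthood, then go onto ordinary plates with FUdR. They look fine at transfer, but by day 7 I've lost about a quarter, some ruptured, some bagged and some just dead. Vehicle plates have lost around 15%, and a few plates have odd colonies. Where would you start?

I'd start with the plates and the FUdR timing. Losing 15% of vehicle worms by day 7 suggests a background problem, and the gap to 25% could be noise or a few bad plates. First, split the losses by plate and by type (bagged, ruptured or unexplained), and mark which plates have colonies.

1. The FUdR is probably arriving too late. Day 2 adults are already full of developing embryos, so it can't reliably prevent bagging. Start it at late L4 or the first hours of adulthood, at about 50 µM in both auxin and vehicle plates. Avoid going earlier, which promotes vulval defects and rupture. Growing larvae on your current plates would suggest a weak batch too.
2. Contamination could explain the unexplained deaths, especially if they cluster on plates with colonies. Drop those plates by the same rule in both groups, since transferring worms carries the bugs along. For the repeat, bleach the strain, use a fresh OP50 colony and incubate a few unseeded and worm-free seeded plates to find the source.
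3. Depletion may really be making them fragile. Early adulthood is a demanding time for proteostasis, and the protein may take days to return, so worms that look fine at transfer could still decline off auxin. Suspect this if the excess persists across clean plates, and check recovery by fluorescence or blot at transfer and 24 and 48 hours later.
4. The strain may be sick without auxin, through the tag or leaky TIR1 activity. Compare untreated degron worms with the TIR1-only parent. If it's leak, TIR1(F79G) with 5-Ph-IAA usually helps.

Keep scoring the clean plates. Censor bagged and ruptured worms on the day they're found, count the others as deaths, and report each category by group, because extra rupture could be part of your phenotype.

For the repeat, use about 120 worms per condition over at least four plates at 20°C, including TIR1-only worms with and without auxin. If rupture stays high, try a cohort without FUdR, transferring gently every day until laying ends.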